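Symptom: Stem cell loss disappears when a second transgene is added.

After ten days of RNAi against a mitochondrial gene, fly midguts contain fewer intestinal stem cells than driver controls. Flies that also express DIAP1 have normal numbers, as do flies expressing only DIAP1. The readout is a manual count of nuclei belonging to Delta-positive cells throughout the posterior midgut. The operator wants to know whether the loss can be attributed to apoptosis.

Action: Take the rescue at face value. DIAP1 complicates interpretation when the readout is size or shape, because it can enlarge these cells on its own, and larger cells have more convoluted edges. Those readouts call for a DIAP1-only size baseline and shape comparisons at similar areas. Here you are counting nuclei, and each cell counts once however big it grows. No size adjustment is needed. Compare counts per gut for RNAi with and without DIAP1 by a Mann–Whitney test, and show both controls. Restored numbers support loss through apoptosis.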